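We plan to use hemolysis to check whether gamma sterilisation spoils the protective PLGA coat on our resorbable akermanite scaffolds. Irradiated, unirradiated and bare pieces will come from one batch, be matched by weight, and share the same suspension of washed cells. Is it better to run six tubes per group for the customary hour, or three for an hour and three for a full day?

Best answer: Differences in red cell fragility would normally be the first concern, but your shared suspension removes them.

What matters is that you are looking for lost protection against something gradual. Until a slow effect has had time to appear, every group looks alike. Rat brain slices tested soon after cutting show no synaptic weakening at any adult age, although the ability emerges over the following hours.

Here even the bare ceramic may do nothing in an hour, so a ruined coat would match an intact one and you would approve the sterilisation.

Take the second option. Reactive scaffolds can all pass at one hour and differ sharply in lysis at 24, possibly owing to accumulating ions or rising pH. Incubate at 37 °C, with saline, water-lysed and cell-free scaffold tubes for each duration. Report both, and compare irradiated with unirradiated pieces at 24 hours. Conclude that protection survives only if both then stay similarly low while the bare pieces cause clear lysis.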